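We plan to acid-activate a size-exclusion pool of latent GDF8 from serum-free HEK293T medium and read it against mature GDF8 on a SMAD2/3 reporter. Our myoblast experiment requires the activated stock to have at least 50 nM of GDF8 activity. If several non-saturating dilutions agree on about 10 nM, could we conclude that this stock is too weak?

Best answer: Your assay responds to more than its target, so other contributors can pad the total. Similarly, qPCR can make a thymic transgene seem too widely expressed, possibly by counting noncoding-strand RNA. In preparations like yours, acid can elicit non-GDF8 activity, perhaps from latent TGFβ, that ordinary controls overlook. An exact figure would take selective blockade with GASP1, checked against a mock and protease activation.

But you are asking only whether the stock reaches 50 nM. Added background raises the reading, so removing it could only leave you further short. Yes, you could reject the stock without additional controls. Record it as at most about 10 nM in mature GDF8 equivalents, and prepare a stronger one.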